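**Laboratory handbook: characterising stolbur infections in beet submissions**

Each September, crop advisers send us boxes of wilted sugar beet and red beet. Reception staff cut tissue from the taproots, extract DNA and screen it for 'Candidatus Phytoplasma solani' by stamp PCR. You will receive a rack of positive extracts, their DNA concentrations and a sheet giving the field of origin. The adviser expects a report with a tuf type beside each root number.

Typing data arise when a stretch of tuf is amplified and cut into fragments characteristic of each type. Roots that fail to amplify yield no pattern, and the customary primers can miss roughly half of infected beets.

1. Run Tuf1f/Tuf1r, then fTufAy/rTufAy, and look for about 940 bp on agarose to identify usable products.
2. **Take every weak or negative sample back to its original extract and run fusAF1/tufBR1, then fusAF2/tufBR1.** Do this before repeating or re-extracting, because it usually rescues most failures. Find annealing temperatures with a gradient on a known positive.
3. Digest one portion with HpaII at 37°C and another with TaiI at 65°C. The first separates tuf-a from tuf-b, and the second reveals tuf-d.
4. Run 8% polyacrylamide gels with references for all three types made using the same primers, since amplicon lengths differ between systems.
5. Sequence representatives to confirm calls, and keep double failures as partial genotypes to preserve their stamp information.

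Log recovery by system, because the supporting evidence is narrow and the failures remain unexplained.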